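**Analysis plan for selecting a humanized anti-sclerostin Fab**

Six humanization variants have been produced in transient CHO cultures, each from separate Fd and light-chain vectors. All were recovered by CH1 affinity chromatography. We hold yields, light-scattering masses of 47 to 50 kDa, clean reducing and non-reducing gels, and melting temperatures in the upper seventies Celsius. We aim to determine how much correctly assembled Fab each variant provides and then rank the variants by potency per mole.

**Identity.** Ranking will wait until non-reduced intact LC-MS has established chain pairing for every variant. Depending on sequence, Fd can self-associate, bypass the chaperone BiP and be secreted alongside Fab. None of our existing measurements distinguishes that homodimer, and counting it as Fab would overstate yield and understate potency. Spectra will be matched to predicted Fd–light, Fd–Fd and light–light masses, corrected for modifications and a loss of 2 Da per disulfide.

**Composition.** Where only Fab and Fd homodimer are found, we will separate the reduced chains and obtain a calibrated molar ratio, R, of Fd to light chain. The homodimer fraction will be calculated as (R−1)/(R+1).

**Controls.** Each Fd will also be expressed alone and purified identically. Plentiful dimer will flag a susceptible sequence and supply a standard, but will not measure batch contamination. How often sequences behave this way is poorly known, so no variant will be exempt.

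**Decision.** Affected variants will be remade with extra light-chain vector and ranked only after intact mass and binding have been measured again.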